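Brown material can fill the gut of a tadpole kept unfed in apparently clean water. It may be swallowing microbes or debris, so growth credited to yolk could partly come from food. In general, withholding an input doesn't establish that a system is going without it.

**Exercise**

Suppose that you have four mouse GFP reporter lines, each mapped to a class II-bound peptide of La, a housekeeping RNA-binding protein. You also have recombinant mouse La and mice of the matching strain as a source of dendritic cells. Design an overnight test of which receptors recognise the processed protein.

**Solution**

Unloaded presenters, like unfed tadpoles, may get what you withheld by another route, narrowing the gap between treatment and control. Here the supply is internal, so cleaner medium won't help. Human dendritic cells appear able to present their own Ro60, another ubiquitous protein. If mouse cells do so with La, which needs checking, an autoreactive receptor could fail a fold-over-background test.

Set up loaded and unloaded dendritic cells, and give both either class II-blocking antibody or its isotype, starting at 10 µg/mL. Repeat with monocytes, whose baseline may be lower. For each presenter, calculate two differences in percent GFP-positive cells: loaded minus unloaded, and unloaded with isotype minus unloaded with blockade. Keep any receptor with a large second difference, and look for a blockable response to added La on the monocytes.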